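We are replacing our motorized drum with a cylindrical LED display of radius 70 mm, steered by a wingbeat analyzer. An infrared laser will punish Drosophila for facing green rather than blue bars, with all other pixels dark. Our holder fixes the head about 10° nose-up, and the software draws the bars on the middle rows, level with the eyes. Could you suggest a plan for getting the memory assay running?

Redraw the bars higher and correct the holder first. Frontal retinal elevation is roughly display elevation minus upward head pitch, so your bars currently land at −10°. Against black, that position can leave almost no memory while discrimination and laser avoidance look normal.

1. Adjust the holder until heads are level, checking each under a scaled eyepiece in its rig orientation. This is better than compensating in software with a uniform offset, since pitch barely moves lateral images.

2. Draw four alternating bars, 40° wide, 20° high and 90° apart, centered at +20°. Using height = radius × tan(elevation), light the rows from about 12 to 40 mm above the eye.

3. Treat +20° as a starting value, since it comes from one strain and apparatus. Assign separate flies to centers from −20° to +30° in 10° increments.

4. With the laser off, score (safe time − punished time)/total time. Compare positions by Kruskal-Wallis test, and accept the rig once the best position gives memory in a fresh batch.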